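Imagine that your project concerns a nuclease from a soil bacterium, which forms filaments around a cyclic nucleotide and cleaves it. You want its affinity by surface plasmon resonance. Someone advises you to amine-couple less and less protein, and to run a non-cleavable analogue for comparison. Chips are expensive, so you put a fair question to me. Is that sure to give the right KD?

For a new enzyme, no, it is not guaranteed. It does work for the nuclease CalpL with cyclic tetra-adenylate. Pack that protein densely by amine coupling and the molecules assemble with their neighbours and cut the ligand. Your 1:1 model cannot tell departing fragments from departing intact ligand, so binding looks about fifty times weaker. Spread the protein out, and the native ligand agrees with the analogue. How far this extends to other enzymes is unsettled, but yours assembles in order to cleave, so a value from one surface would be unchecked. Follow the advice.

Here is how. First, show by HPLC that your enzyme leaves the analogue uncut. Next, activate six surfaces with NHS/EDC. Give the first 1000 nM protein in pH 5 acetate, and the others 500, 250, 125, 62.5 and 31.25 nM. Don't drop the low end to get prettier curves, because that is where the neighbours are separated. Block them all for seven minutes in 1 M ethanolamine at pH 8.

Now do single-cycle kinetics with each ligand. You want eight concentrations, each three times the last, finishing at 189 nM. Flow at 30 microlitres a minute, and allow 120 seconds for association and 600 for dissociation. Double-reference, fit one-to-one, and draw KD against immobilisation level.

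Comparing a dense surface with a sparse one tells you whether the remedy suits your protein. Do both ligands move? Then look into mass transport or avidity. Does neither move? Accept the number when they agree, and when they don't, test for cleavage that ignores density or an analogue that binds differently.

What you should expect, if neighbours are cutting your ligand, is a steady analogue and a native KD that falls on the sparse surface. When you see that, keep diluting until it falls no further, and report that final level together with the analogue's KD.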